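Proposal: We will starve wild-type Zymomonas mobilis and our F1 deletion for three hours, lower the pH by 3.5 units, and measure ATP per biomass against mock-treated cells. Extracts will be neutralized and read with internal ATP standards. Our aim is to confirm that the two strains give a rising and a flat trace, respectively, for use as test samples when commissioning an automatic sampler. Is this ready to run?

Review: Most readers will worry that acid suppresses the ATP assay, but neutralization and internal standards cover that.

I thought longer about the comparison with a deletion, since removing one function can disturb another and make the difference misleading. Mutations meant only to deafen the defence enzyme ThsA to its signal, for instance, can switch it on in leaves. Your mutant also has a second abnormality: once starved, it makes ATP poorly even from glucose. Anyone using its flat trace to apportion the wild-type rise could overcredit the synthase.

That error requires a claim about where the ATP comes from, and you make none. You need two suspensions that behave differently, and a flat trace tests the sampler equally well whatever makes it flat. Run the two strains as proposed, and keep their traces as your references.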